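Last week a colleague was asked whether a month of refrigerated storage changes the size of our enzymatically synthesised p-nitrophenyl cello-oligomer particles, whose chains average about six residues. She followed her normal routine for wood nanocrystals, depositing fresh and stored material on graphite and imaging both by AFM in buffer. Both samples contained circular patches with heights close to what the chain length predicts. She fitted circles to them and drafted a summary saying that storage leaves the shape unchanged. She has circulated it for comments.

AFM images of these oligomers depend on the support much more in outline than in height. Graphite yields soft, circular patches with poor tip tracking, while mica yields rigid sheets, yet the thickness differs by only around half a nanometre. Her height check would pass on either surface, and the circles may say more about the graphite than about storage. Her routine remains reasonable for wood nanocrystals, but this question needs new images on mica.

She should bring each sample to about 4 mg/mL in water and spread 60 µL on roughly 1 cm² of untreated mica, cleaved just beforehand. After 16 hours of drying in room-temperature air, she should rinse with deionised water and chase off the remaining drops with a soft flow of carbon dioxide. Next comes a hydrophobic barrier of nail polish around the mica. Once it has set, she can mount the specimen and add about 220 µL of 50 mM sodium acetate at pH 5.0.

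Imaging should be in tapping mode, with a cantilever near 0.25 N/m, a tip radius near 5 nm, and little enough force to leave the sheets in place. She should skip the heaps of overlapping sheets, which can reach tens of nanometres, and draw several profiles through each solitary one. If crowding forces a lower loading, fresh and stored samples must get the same reduction.

Single sheets should be about 4 nm thick, since upright chains contribute 0.5 nm per residue and the label adds a little. Values around 8–10 nm point to doubled sheets or longer chains. Every outline must agree between trace and retrace and persist on rescanning. Phase is only corroboration, as adhesion affects it too.

Her revised summary should refer to mica-bound, dried and rehydrated particles. Drying has unknown effects, and mica may also select or reorganise assemblies. Because the case for mica is largely qualitative, she should keep her graphite images for a direct check.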